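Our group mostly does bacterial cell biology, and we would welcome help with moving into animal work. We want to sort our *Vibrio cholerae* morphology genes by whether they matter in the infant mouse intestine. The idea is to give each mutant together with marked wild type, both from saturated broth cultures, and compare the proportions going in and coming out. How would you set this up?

Give every mutant two groups of mice. Saturated cultures alone can make a *V. cholerae* shape mutant seem almost normal in this model, even when its growing cells have a roughly 50-fold disadvantage.

For one group, dilute overnight cultures 1:1,000. For the other, dilute cultures at OD600 0.2 to 0.3 by 1:100. Mix competitors equally within each phase, and divide the 24-hour intestinal ratio of mutant to wild type by that mixture's measured ratio. List a gene as contributing whenever its exponential index is clearly lower, however healthy the overnight result looks.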